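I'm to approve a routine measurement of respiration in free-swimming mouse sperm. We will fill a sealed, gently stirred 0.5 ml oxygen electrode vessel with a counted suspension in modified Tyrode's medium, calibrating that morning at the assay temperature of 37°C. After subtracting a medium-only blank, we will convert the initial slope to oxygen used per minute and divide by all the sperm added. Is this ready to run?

Temperature mismatch is the familiar complaint with electrodes, but calibration and assay are both at 37°C. I pause longer over dividing by every cell when the cells can wander. That goes wrong whenever an instrument isolates a small part of the liquid, because cells in the remainder are counted without being measured. A Seahorse XFp closes off 2 µl out of 200, which is why free mouse sperm are loaded there at about eight million per well and normalized to the chamber's share.

Is there any such remainder here? No, the entire 0.5 ml is the sealed chamber, and stirring keeps its oxygen uniform. A sperm anywhere in the vessel draws on the pool that the electrode follows. The number added is therefore the number measured, and I'll approve the plan with the total count as its divisor.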